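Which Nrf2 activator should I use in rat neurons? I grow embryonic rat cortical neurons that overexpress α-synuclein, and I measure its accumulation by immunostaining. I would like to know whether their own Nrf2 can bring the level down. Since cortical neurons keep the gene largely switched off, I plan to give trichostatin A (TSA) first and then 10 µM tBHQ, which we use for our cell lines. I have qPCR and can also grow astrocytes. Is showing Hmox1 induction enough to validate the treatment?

**Best answer:** No. After TSA, tBHQ can induce Nrf2 targets and still leave α-synuclein unchanged. Neurons have weak antioxidant defences, and from about 10 µM tBHQ induces the stress gene Jun independently of Nrf2 and starts killing them. Oxidative stress promotes aggregation, so it may cancel the benefit, though that is unproven. Select your activator before testing the pathway.

1. Prepare astrocytes and astrocyte-free neurons separately. Treat each for 8 hours with vehicle, tBHQ at 1, 10 and 50 µM, or CDDO-TFEA at 5, 50 and 250 nM.
2. Measure Nrf2 activation by Srxn1 qPCR in the astrocytes, because repressed neurons will not respond.
3. Measure Jun in the neurons, and count survivors in parallel wells at 24–48 hours.
4. Compare neuronal stress at doses giving equal Srxn1 induction. This is the decisive step. Choose an effective dose with neither Jun induction nor death. Expect 250 nM CDDO-TFEA to activate about as strongly as 50 µM tBHQ without those harms, but check, since it too is an electrophile.
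5. Give 1 µM TSA for 8 hours, then your activator for 24 hours. Include vehicle and each drug alone.
6. Confirm that TSA raises Nrf2 mRNA and that the pair induces Hmox1 and Nqo1. Only the pair should lower α-synuclein, and it should fail after Nrf2 knockout.
7. Repeat in fibril-seeded neurons, looking for roughly halved aggregate staining. Phospho-Ser129 and Triton-insoluble protein should fall, with soluble monomer and synaptic α-synuclein spared.

If Jun climbs and α-synuclein stays flat, replace the activator. You can also avoid both drugs by directing dCas9-VP64 and MS2-p65 to the Nrf2 promoter with three MS2-tagged guides, allowing about four days and keeping the knockout control.

This advice rests on short treatments of embryonic mouse cultures, so establish the window in rat cells yourself. Evidence for tBHQ's failure is limited, and a small benefit remains possible.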